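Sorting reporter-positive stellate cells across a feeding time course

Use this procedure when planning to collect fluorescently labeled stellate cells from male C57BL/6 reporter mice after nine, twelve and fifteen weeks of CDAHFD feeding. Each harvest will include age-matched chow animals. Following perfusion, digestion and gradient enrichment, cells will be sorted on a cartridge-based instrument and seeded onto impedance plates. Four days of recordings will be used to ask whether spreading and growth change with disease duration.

Most people would rely on a sterile cartridge and their normal buffers. However, CDAHFD stellate preparations made without antibiotics are consistently contaminated with bacteria despite handling that keeps chow preparations clean. The finding comes from one facility, and whether gut or procedure is responsible remains unsettled.

1. Sterilize the perfusion tubing and filter the enzymes to avoid adding bacteria.
2. Perfuse with antibiotic-free EGTA, as treatment begins at digestion.
3. Include penicillin (200 U/mL), streptomycin (200 µg/mL) and gentamicin (70 µg/mL) throughout digestion, washing, gradient separation, staining and sorting. This is the key step for reducing contamination, though it is uncertain whether each buffer needs it.
4. Treat chow samples identically at every time point, in case the drugs influence the cells.
5. Examine sorted cells and check cultures daily, because bacteria may persist.
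6. Begin at the week-nine harvest, since lost animals take months to replace. Retain the antibiotics unless a pilot without them gives clean liver, buffer and blank plates and clean week-long cultures.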